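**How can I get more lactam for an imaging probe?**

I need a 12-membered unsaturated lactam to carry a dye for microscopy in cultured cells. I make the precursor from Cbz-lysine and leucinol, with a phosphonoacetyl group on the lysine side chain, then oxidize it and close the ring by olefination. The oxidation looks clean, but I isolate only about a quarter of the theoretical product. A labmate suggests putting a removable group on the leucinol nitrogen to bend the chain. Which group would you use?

**Best answer:** Use 2,4-dimethoxybenzyl (Dmb), but attach it to the lysine ε-nitrogen. The leucinol nitrogen ends up on the aldehyde's α-carbon, and Dmb there can stop ring formation entirely. Its bulk probably hinders attack more than the bend helps.

Go back to Nα-Cbz-lysine and treat it with 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN in methanol at 40 °C overnight. Only then install the phosphonoacetyl group, using diethylphosphonoacetyl imidazolide (2 equivalents) and Na₂CO₃ in aqueous dioxane. Couple ordinary leucinol and oxidize as before.

Feed the aldehyde over two hours into Zn(OTf)₂, TMEDA and triethylamine (2.2, 1.2 and 4 equivalents) in THF, ending near 5 mM, and leave it overnight at room temperature. You can reasonably hope for three quarters or more as lactam. The evidence against the other site is narrow, so a small parallel reaction is the way to check it for your compound.

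Strip Dmb and Cbz with 9:1 TFA/thioanisole at 50 °C for four hours. Attach your dye afterward so that it never meets the acid.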